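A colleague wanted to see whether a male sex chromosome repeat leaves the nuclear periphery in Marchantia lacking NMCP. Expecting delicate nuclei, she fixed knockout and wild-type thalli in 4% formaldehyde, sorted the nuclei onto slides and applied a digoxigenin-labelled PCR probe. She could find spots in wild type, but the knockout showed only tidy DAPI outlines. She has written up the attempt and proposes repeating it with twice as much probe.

The telling detail is that the blank nuclei come from a lamina mutant fixed in 4% formaldehyde. Fixation that permits detection in wild type can abolish it in a mutant, even for an abundant repeat. Crosslinks might obstruct denaturation or probe entry, although this is untested, and extra probe would leave them in place.

She should repeat both genotypes at 0.1%, using 125 µL of 16% stock in a final 20 mL. Alongside, she should run 0.3% and 1%, all for 30 minutes under vacuum at one temperature. That pilot matters because 0.1% has only qualitative support from a single repeat.

The concentration to keep is one at which most intact nuclei show signal, at similar rates in both genotypes. Wild type should retain its compact peripheral spot. Her worry about delicate nuclei is best addressed by comparing their size and shape before and after hybridization.

If the knockout stays blank, she can probe chromosome spreads fixed in 3:1 ethanol and acetic acid, where a signal would exclude loss of the repeat. Final distances should come from identically fixed samples and be accompanied by detection rates.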